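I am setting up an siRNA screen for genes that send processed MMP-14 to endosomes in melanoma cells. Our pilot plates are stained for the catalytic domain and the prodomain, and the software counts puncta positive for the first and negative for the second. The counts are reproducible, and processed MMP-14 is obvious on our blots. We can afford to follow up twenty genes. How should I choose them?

Check what those puncta represent before ranking anything. An attached prodomain can be invisible to its antibody when buried or covered by a partner, so your top genes might control precursor trafficking or epitope exposure.

Add wells of cells that make proMMP-14 but show no processed form on a reducing blot, keeping staining and imaging unchanged. Should the software find the same puncta there, the count cannot specify an isoform, and you need a direct cleavage readout to select genes. Should the puncta require processing, rank by count and validate hits with a cleaved-end antibody.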